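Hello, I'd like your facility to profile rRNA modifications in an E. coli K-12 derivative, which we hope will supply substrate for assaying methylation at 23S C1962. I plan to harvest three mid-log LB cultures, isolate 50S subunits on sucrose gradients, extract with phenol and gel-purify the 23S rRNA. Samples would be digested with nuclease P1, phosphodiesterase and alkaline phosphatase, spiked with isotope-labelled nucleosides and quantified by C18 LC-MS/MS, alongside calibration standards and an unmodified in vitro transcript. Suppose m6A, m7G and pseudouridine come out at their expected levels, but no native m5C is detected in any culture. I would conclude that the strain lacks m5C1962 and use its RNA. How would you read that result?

Digesting RNA to nucleosides discards positional information, so a bulk measurement can speak for one site only in favourable circumstances. Those circumstances apply here. C1962, methylated by RlmI, is the only known m5C in E. coli 23S rRNA. Moreover, absence from the whole molecule implies absence at that position, whereas a positive signal would need mapping.

Contamination is the next consideration, because 16S rRNA carries two m5C residues. Isolating 50S subunits and gel-purifying the 23S should remove most of it, and any carryover would add m5C, so it could not explain a negative result. Incomplete maturation is also an unlikely explanation, since the RNA comes from assembled subunits and carries other modifications at their expected levels.

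An analytical miss deserves more thought. One residue in roughly 2,900 nucleotides is well within normal LC-MS/MS sensitivity, and m7G, present at about one copy per molecule, provides a useful check on input and digestion. Labelled m5C in the spike, together with the calibration standards, would reveal ion suppression or a retention problem. Base methylation at carbon 5 does not appreciably block this digestion, and m5C is stable during phenol extraction and gel purification. Contaminating deaminase could consume it, but complete loss would probably come with conspicuous conversion of ordinary cytidine, including in the transcript control.

Finally, the RNA must suit its intended use. RlmI acts on protein-free 23S rRNA, so extraction from the subunits supplies an appropriate form. Ordinary K-12 does carry this modification, which makes a defect in rlmI the likeliest explanation, but the cause need not be known for the site to be available.

The proposed reading is sound, with high confidence. The strain lacks detectable m5C1962 under these growth conditions, and the remaining risk is trace methylation below the detection limit, which should not matter for a substrate. The work can go ahead as planned.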